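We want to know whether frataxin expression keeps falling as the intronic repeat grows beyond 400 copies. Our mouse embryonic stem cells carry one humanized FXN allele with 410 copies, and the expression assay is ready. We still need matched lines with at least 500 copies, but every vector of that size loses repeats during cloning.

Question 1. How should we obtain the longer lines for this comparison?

Answer. Make one double-strand break beside the existing repeat with wild-type Cas9 ribonucleoprotein. Most clones keep their length, while roughly 3% gain about 100–240 copies. A nickase looks gentler and does expand the C9orf72 repeat, but at FXN it may leave you with no longer lines to compare.

Choose a guide that cuts unique sequence about 15 bp from the tract. Downstream works at FXN, but try each side separately if you can. Precomplex about 120 pmol of Cas9 with 230 pmol of guide RNA and electroporate two million cells, without donor or drug selection. Subclone untreated cells in parallel. Plate on feeders, move to gelatin after two days, and pick colonies ten days after electroporation.

Question 2. How many colonies do we need, and how do we recognize the right ones?

Answer. Pick 200–300, which should yield about six to ten expansions. At frequency p, a 95% chance of finding at least one takes ln(0.05)/ln(1−p) colonies, or about 100 at 3% and 300 at 1%. The expected rate rests on little evidence and results vary between laboratories, so recalculate p from your first plate.

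Run PCR across the repeat next to parental DNA and look for larger products. An absent band may mean that a primer site was deleted, so it does not count. Use long-read sequencing to establish each candidate's length, purity and mosaicism.

Question 3. If the longer lines make less frataxin, can we attribute that to repeat length?

Answer. You must first account for the cut itself, which usually leaves a small indel that could affect expression. Sequence both flanks and measure frataxin in siblings that were cut but did not expand. Lower expression in the expanded clones than in these siblings supports an effect of length. If you need another round to extend the series, check that the guide site survives.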